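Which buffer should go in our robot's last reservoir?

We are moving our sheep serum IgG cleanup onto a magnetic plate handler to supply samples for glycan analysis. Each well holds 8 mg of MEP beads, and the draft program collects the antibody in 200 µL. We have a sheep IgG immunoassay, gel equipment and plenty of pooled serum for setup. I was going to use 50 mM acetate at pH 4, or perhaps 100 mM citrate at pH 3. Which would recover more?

Possibly neither will recover much. Your wells contain 40 mg/mL of beads, and in such a thick slurry, acetate concentration and liquid volume can count for more than extra acidity. As a rough guide, at half your bead concentration and pH 4, expect 50 mM acetate to return under 20% of captured antibody and 0.5 M to return around 75%. Those expectations rest on rabbit antibody and one adsorbent, and labs do not all agree, so verify them with your pooled serum.

First, load a setup plate and wash it using 50 mM Tris-HCl, pH 8, without extra salt. Delete any water rinse from the program, as it could remove IgG. Retain the feed, supernatants and washes.

Second, lay out pH 4 acetate at 0.05, 0.1, 0.25, 0.5 and 1 M, each at both 200 and 400 µL. The leading candidate is 400 µL of 0.5 M, which gives 20 mg/mL beads. That buffer is approximately 0.42 M acetic acid plus 0.08 M sodium acetate, trimmed to pH 4.

Third, shake for ten minutes, confirm that the pellets really disperse, and separate. Collect a second elution to see whether the gain justifies the dilution.

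Fourth, run the immunoassay. Subtract supernatant and wash IgG from feed IgG to get the amount bound, then divide the eluted amount by it to get f. For each buffer, fit f = 1/(1 + Kc), with c as bead concentration, to predict other volumes. A provisional K for 0.5 M is 0.017 mL/mg.

Finally, inspect the eluates for albumin by SDS-PAGE and program the lowest acetate strength that supplies enough IgG. Stronger buffer brings off other serum proteins, which inflate total protein readings and can contribute their own glycans. Be especially wary of 1 M if you freeze plates, because protein may precipitate on thawing.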